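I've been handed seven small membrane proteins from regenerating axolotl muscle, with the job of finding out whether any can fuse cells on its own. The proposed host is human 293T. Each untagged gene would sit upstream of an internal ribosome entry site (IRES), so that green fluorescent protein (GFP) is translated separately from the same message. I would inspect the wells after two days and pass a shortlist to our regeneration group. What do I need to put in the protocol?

I should accept clear fusion from these plasmids, but retest every negative beside the untagged gene alone before crossing it off. Green shows only uptake and transcription. In 293T cells, two species I rotavirus NSP1-1 proteins fuse weakly at 18 hours when expressed alone, while their IRES-GFP constructs leave cells green and unfused at about 48 hours. The reason hasn't been pinned down, and I can't assume that axolotl proteins behave alike. If they do, my shortlist would omit working proteins.

For each negative, I'll put the gene by itself into the same backbone. I'll seed about 2 × 10^5 cells per well in 24-well plates and transfect 0.1 µg DNA with LyoVec, using equal amounts for both formats. Each format gets separate wells for 18 and 48 hours. This matters most, because changing construct and time together would leave me unable to tell which made the difference.

Control wells will get empty vector, a known fusion protein or a GFP plasmid. I'll stain nuclei and F-actin to find syncytia, meaning fused cells with several nuclei, and then decide as follows.

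1. If the known protein fails, I make no negative calls, and I fix the assay or change cell line.
2. If just one format fuses at matched times, the candidate is active and I use that format.
3. If fusion depends on time instead, I score when it is visible.
4. If both formats fuse at both times, I keep the reporter.
5. If neither fuses while the control does, I try another line, such as monkey Cos7, and check protein expression.

Tags must wait, even for checking expression. A C-terminal FLAG tag leaves those same two rotavirus proteins undetectable or mislocalized, and a similar effect would confuse my test. I'll reserve time for the untagged comparison and send the shortlist once it is done.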